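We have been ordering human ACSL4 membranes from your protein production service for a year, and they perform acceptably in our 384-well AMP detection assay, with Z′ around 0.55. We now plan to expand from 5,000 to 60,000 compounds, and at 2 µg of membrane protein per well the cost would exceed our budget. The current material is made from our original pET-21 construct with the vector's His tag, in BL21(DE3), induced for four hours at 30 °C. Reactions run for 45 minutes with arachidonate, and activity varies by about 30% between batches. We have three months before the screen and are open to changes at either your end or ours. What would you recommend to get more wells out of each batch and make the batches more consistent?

We recommend testing a new tag position and reducing the protein per well first, then making one pooled lot for the whole screen. With controls and retests, allow about 80,000 wells, which requires 160 mg at present or 40 mg at 0.5 µg per well.

- The pET-21 His tag is C-terminal, which can lower ACSL activity severalfold or more, probably by hindering closure of the C-terminal domain. We would immediately make N-terminally His-tagged and untagged versions, both stopping at the last native residue. The penalty varies and ACSL4 may escape it, so we would compare all three for activity per ACSL4 antibody signal and per milligram before switching.
- In the first month, test 0.25 to 2 µg per well for 45, 90 and 120 minutes at your end. Longer incubation should save enzyme if rates stay linear, and halving the volume may save more. Keep arachidonate near its Km and conversion below about 20%, rechecking both with any new construct.
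- Improve the assay window too, since a Z′ of 0.55 leaves little margin. No-CoA and empty-vector controls will reveal background AMP, while fresh arachidonate aliquots limit oxidation.
- Meanwhile, we would compare current conditions with overnight induction at 18 °C, using 0.1 mM IPTG, in BL21(DE3), C41(DE3) and Rosetta 2(DE3), judging by activity per liter and per milligram.
- In the second month, we would scale up the winner, pool the batches and freeze single-use aliquots in 10% glycerol at −80 °C. Dose by activity rather than protein mass.

Reserve the third month for a pilot, confirming Z′ of at least 0.5, dispenser stability and triacsin C potency against the old material. If background remains limiting, nickel purification of a His-tagged version is the fallback, though solubilization can cost activity.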